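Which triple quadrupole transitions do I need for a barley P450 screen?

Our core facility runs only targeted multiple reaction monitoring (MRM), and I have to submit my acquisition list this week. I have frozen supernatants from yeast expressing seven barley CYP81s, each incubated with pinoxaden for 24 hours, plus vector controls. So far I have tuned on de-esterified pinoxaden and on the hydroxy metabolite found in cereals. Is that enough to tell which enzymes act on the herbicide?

Add a channel for the carboxylic acid, with its precursor at m/z 347.2, and treat it as your main readout. The cereal metabolite is a benzylic alcohol, and a day in live yeast can oxidize it so completely that none is detectable. Yeast reductases will not protect it, because alcohol and aldehyde interconvert while the step to acid is effectively irreversible. MRM records only what you request, so you could not recover the missing signal afterward.

1. Set positive-mode precursors at 317.2 for the de-esterified parent, 333.2 for the alcohol, 331.2 for the aldehyde and 347.2 for the acid.

2. Choose two fragments for the acid, ideally from a standard. Otherwise, ask for a product-ion scan of pooled supernatant during tuning.

3. Inject the medium and allow generous dwell time, since the peaks may be small. Accept the acid only when it exceeds the vector controls and its fragmentation or a standard supports the assignment.

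4. Feed each strain tralkoxydim or chlorotoluron, with suitable transitions, to check that the enzyme works. Success there does not validate a pinoxaden negative.

5. Retest culture negatives in microsomes, and test any microsomal negatives in cultures, since either format can miss activity. If they disagree, match the doses and measure uptake.

6. To clarify the route, sample fresh cultures at 1, 3 and 6 hours for transient alcohol. Also feed your alcohol standard to the vector strain, where acid formation would show that yeast can finish the oxidation.

The evidence for expecting acid is limited to one strain and time point, so keep the alcohol channel. P450-dependent acid supports the initial hydroxylation, but does not show that the P450 performs every step or that acid dominates in barley. For specific activities, use microsomes with quantified P450.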